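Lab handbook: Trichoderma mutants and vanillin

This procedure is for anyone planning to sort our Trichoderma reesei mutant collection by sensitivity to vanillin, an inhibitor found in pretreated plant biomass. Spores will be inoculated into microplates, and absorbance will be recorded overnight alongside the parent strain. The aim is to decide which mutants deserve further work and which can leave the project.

1. Test on agar as well before removing any mutant, provided plates are cheap. Furfural-sensitive Neurospora crassa can look normal in static microplates, and vanillin-sensitive Trichoderma might too.

2. Include untreated, moderate and strong doses, because a single concentration can conceal a difference.

3. Follow colonies for several days. Divide treated by untreated extension rate and compare with the parent's ratio, to allow for naturally slow growers.

4. Score germination by microscope, and record lag and growth separately, since a mutation can alter just one.

5. If agar is costly, first run the parent and several known agar-sensitive mutants in triplicate in both formats. Test them untreated, at the screening dose and at doses that inhibit the parent equally in each format. Agreement among normal strains says little about missed hits.

6. Switch to microplates with agar spot checks only at a liquid dose that exposes all those mutants. Otherwise keep both formats, and remove only strains that are normal on every measure.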